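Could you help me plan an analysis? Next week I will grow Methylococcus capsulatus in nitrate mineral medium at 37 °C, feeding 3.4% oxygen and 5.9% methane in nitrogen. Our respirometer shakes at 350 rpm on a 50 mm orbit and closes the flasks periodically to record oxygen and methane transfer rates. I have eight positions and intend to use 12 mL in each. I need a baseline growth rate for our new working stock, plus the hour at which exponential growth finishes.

The detail that matters is your 3.4% oxygen. On that feed, this organism's oxygen transfer rate (OTR) begins to slow roughly six to nine hours before it levels off. If you fit everything up to the plateau, your growth rate will be too low and your endpoint hours late. The cause of the rounding has not been established, but this plan does not depend on it.

First, spread your eight positions over duplicate fills of 5, 10, 15 and 20 mL.

Second, calculate each fill's oxygen ceiling as kLa × C*, the transfer coefficient times the oxygen saturation concentration for your feed. Use a shake-flask correlation that takes osmolality, shaking speed, orbit, flask diameter and fill. Expect plateaus about 1–2 mmol/L/h below the prediction. Calculate methane's transfer capacity too, and check that uptake stays well beneath it.

Third, overlay the curves, aligning their exponential phases if the lags differ. If larger fills slow earlier and settle lower, near their ceilings, with methane capacity to spare, treat the plateau as oxygen transfer limitation.

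Fourth, and most important, plot ln(OTR) against time for each flask. Mark where the points leave their first straight rise, and separately mark where OTR levels off. The interval between those marks is the shoulder, where respiration is still rising but is no longer following its original exponential.

Fifth, if the bend is the same at every fill, vary nitrate and see whether it moves. A shortage bends the curve earlier with less nitrate, but this strain fixes nitrogen and then climbs more slowly to the same plateau. Rounding alone therefore cannot prove a shortage, and a normal plateau cannot exclude one.

For your stock record, report the slope of the first straight rise as the growth rate, leaving out the shoulder, and give the first mark as the end of exponential growth.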